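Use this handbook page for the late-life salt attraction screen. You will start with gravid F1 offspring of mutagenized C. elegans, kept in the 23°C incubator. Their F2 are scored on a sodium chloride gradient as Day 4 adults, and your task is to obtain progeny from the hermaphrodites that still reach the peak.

1. Give the F2 25 µM FUdR from 48 until 72 hours after egg preparation. Skipping it to protect fertility can actually reduce the offspring from late matings.
2. Wash onto seeded, drug-free plates promptly, because longer exposure has no established benefit.
3. Select at 144 hours without azide, then add unmutagenized Day 1 males, because few self-sperm remain.
4. Before your first full run, count wild-type offspring with and without both drug and males, in all four combinations. Evidence for the gain is sparse, so check it here.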